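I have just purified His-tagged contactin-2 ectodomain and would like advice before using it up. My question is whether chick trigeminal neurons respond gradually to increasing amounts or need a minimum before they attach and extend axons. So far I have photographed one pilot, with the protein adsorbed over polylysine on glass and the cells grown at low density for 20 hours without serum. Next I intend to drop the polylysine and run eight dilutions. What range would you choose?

Choose a range of anchor spacings on a nonadhesive background. Dropping polylysine still leaves glass, which cells apparently coat with their own proteins even under your conditions. The resulting growth could make all eight dilutions look alike although contactin-2 works.

Order glass patterned hexagonally with gold dots about 5 nm wide, and inspect each batch by electron microscopy. With one protein per dot, a spacing of d nanometers gives 1.155 × 10⁶/d² molecules/µm², so 30 to 140 nm covers roughly 1,300 to 60. Begin near the native membrane density and go down until attachment fails.

Above all, block the exposed glass with polyethylene glycol (PEG) silane. Then put a thiol-nitrilotriacetic acid linker and nickel on the dots. Your tag must be membrane-proximal so that the protein faces outward. Bind it at 1 µg/mL in PBS overnight at 4°C, followed by five 15-minute washes.

Evidence for this masking is mixed across laboratories, so include bare glass to test it. PEG alone should hold essentially no cells, while laminin should support growth. Score attachment and length separately, adding spacings around any abrupt change.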